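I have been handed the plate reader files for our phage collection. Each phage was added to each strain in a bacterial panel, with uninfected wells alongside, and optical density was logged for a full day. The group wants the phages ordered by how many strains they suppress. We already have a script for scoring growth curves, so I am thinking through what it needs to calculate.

First I must check where the script stops integrating. If it stops when the control reaches stationary phase, any phage that lyses afterwards will look inactive, however many strains it kills. Certain jumbo phages behave this way. My question is about breadth, so I will integrate every curve from infection to 24 hours and divide each infected area by its own strain's control area. Ratios below 0.8 will count as hits, provided that lies outside control variation. Speed gets its own column, holding the time when the cumulative ratio first drops below 0.8.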